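A target that a reagent cannot reach looks unreactive. Chemically modifying the inner face of a membrane transporter, for instance, may seem to block binding only partly, because even a supposedly permeant reagent crosses the membrane poorly. Enough detergent reveals the full effect. Supplying plenty of a reagent does not ensure its arrival.

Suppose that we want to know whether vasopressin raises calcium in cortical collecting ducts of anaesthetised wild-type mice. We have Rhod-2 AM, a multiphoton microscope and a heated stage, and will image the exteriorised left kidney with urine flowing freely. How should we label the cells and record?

Here too an agent must cross intact material, and whatever it misses will seem inert. The dye corresponds to the modifying reagent, and the surrounding tissue to the membrane. Injection beneath the capsule loads proximal tubules but leaves ducts almost unlabelled, probably through poor access, so vasopressin would appear ineffective. Blocking dye export with sulfinpyrazone does not help.

Living tubules must stay intact, so use micropuncture in place of detergent. Slowly infuse Rhod-2 AM, starting at about 10 µM, into a distal tubule or adjacent interstitium. Wait about 30 minutes, and confirm that duct cytoplasm outshines uninjected regions. Loaded cells can peak spontaneously at roughly three times resting fluorescence, so record equally long baseline and treatment periods, and compare the change with that in vehicle-treated mice.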